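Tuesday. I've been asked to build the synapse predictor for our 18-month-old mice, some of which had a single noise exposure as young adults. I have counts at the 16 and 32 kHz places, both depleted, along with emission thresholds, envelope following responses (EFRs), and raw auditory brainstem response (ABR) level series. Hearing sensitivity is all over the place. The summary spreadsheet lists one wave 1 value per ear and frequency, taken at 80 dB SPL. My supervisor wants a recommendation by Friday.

First I need to reopen the raw traces and extract wave 1 at 60 dB SPL. I can see why someone chose 80, since it ought to be less affected by failing outer hair cells. But for loss this widespread and this long after exposure, 60 should get me about half a synapse closer per inner hair cell, scattered thresholds notwithstanding. That is enough to draw even with a good EFR. From the spreadsheet alone, I could end up recommending the EFR merely because the ABR was read too high.

I'll look at the least sensitive ears to make sure their peaks are measurable, and pull out 70 dB while I'm there. Each level gets its own regression of counts on amplitude. Slopes aren't worth my time here. Emission threshold goes into the EFR model, although wave 1 hardly needs it.

For Friday, I'll report root-mean-square errors from repeated ten-fold validation split by mouse, picking levels using training data only and including intercept-only and emissions-only baselines. The case for 60 is narrow enough that our own ears should confirm it.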